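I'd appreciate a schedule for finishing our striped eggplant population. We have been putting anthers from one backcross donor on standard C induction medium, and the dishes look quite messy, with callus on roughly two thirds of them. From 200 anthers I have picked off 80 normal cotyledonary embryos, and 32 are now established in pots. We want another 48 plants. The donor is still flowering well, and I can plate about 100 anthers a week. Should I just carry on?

Yes, carry on with C medium. The time to reconsider it is when a genotype's correctly staged anthers produce callus and no embryos. That calls for trying half-strength MS with 1.5% sucrose and 2 mg/L zeatin riboside before investing further. Your donor has already supplied 80 normal embryos on C, so there is no reason to switch.

Base the schedule on your own counts. You have 32 established plants from 200 anthers, or 0.16 per anther. Another 48 will take about 48/0.16 = 300 anthers, which is three weeks of plating. Keep a fourth week free in case of contamination or a dip in response.

Continue choosing the anther length richest in vacuolate microspores, and leave your incubation and transfer routine as it is. Discard callus growing from the cut filaments, since it comes from donor tissue.

Check the regenerants by flow cytometry, and genotype them at markers heterozygous in the donor. Haploids will need doubling, while diploids should show under about 5% heterozygosity before you accept them as doubled haploids.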